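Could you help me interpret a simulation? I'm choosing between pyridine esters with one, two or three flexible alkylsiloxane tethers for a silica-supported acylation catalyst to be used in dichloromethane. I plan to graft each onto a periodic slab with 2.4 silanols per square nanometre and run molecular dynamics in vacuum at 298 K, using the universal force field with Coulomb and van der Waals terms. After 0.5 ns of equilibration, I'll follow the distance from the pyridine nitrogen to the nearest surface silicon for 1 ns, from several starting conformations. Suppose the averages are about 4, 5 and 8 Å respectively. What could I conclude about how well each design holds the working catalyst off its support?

In vacuum, a flexible tether gains attraction by lying on silica and loses no solvation in doing so. Dichloromethane would solvate the pyridine and chains and compete for the surface, so your 4 and 5 Å contacts could largely reflect collapse caused by the missing solvent. That bias need not be equal across designs, because three anchors may prevent a collapse that one or two allow. The gaps could therefore shrink, or the order change, in solution.

You could conclude only that three tethers keep the nitrogen furthest from silica in this vacuum model. To rank the working catalysts, rerun with explicit dichloromethane and longer sampling, and compare the distance distributions.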